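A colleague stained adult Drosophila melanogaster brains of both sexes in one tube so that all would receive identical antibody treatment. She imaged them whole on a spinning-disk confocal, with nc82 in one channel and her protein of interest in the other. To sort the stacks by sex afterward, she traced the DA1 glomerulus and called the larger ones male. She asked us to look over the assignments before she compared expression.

The calls should be redone from the protocerebrum. DA1 is larger in males, but the sexes overlap enough for a cutoff to misplace some brains. The male-enlarged regions together are roughly 40% bigger, with little variation between individuals. The strongest differences cross traditional compartment boundaries, so it took image registration to find them, yet they are plain in raw slices.

She should stain separate brains of known sex and compare them at matching depths, starting with three features. The ring around the mushroom body peduncle is expanded in males. The arch, which crosses the dorsal protocerebrum above the central complex, is thicker. The lateral junction, where those two meet, is larger. She should then look for an enlarged pars intercerebralis region at the dorsal midline, keeping DA1 as support.

With good staining, an informed observer can expect to be right essentially every time. That expectation rests on one laboratory's experience, so she should first score fresh, known-sex brains blind on her spinning disk. She can then sort the pooled stacks with the protein channel hidden.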